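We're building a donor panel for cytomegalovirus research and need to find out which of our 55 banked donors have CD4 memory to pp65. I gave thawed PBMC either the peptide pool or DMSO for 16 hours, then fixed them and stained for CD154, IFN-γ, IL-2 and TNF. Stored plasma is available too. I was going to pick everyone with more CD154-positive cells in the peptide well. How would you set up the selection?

Select on cytokine production. With a long incubation, CD154 may be common even in DMSO, and chance differences or bystander activation could fill your panel with donors who lack pp65 memory.

Begin by viewing the DMSO frequencies marker by marker. Combine IFN-γ, IL-2 and TNF into one "any cytokine" CD4 gate, keeping a separate tally of cells that have only CD154. Enter each donor's positive and total counts from both wells into MIMOSA, or substitute a one-sided Fisher's exact test with Benjamini–Hochberg adjustment. Keep donors who reach a false discovery rate of 0.01 or below and whose peptide frequency is also at least triple their DMSO frequency. You will sacrifice some faint responders.

This caution comes from a small amount of tuberculosis work, and findings elsewhere are mixed, so it may not carry over to pp65. Use your plasma to find out. Determine cytomegalovirus serostatus, then compare both readouts between seropositive and seronegative donors. Trust CD154 alone only if it separates them well.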